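Every six or seven minutes, an enzyme crowds into a small patch at the base of a fruit fly follicle cell. Measure the entire base and you will miss the rhythm, because what the patch gains, its neighbourhood loses.

Psychologists meet a related problem when stroking a rubber hand alongside a real one. Swap in the opposite hand, and ownership fades while the doubled touch seems to linger. A combined rating blunts the difference. Each measurement takes in more than the thing that changes.

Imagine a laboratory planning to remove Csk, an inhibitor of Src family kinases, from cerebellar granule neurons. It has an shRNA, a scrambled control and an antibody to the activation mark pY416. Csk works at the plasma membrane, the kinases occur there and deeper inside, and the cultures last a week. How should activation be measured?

The intervention acts in one place, while its targets occupy several. Counting them all lets the undisturbed drown out the disturbed. Surface kinase could vanish into the total like the fly's patch or the ownership rating, making Csk seem dispensable.

In cortical neurons, knockdown can indeed boost activation near the membrane and leave whole-lysate pY416 nearly flat, probably through dilution. Granule neurons need their own test. Tag intact cells with membrane-impermeable biotin in the cold, quench, and dissolve them in 1% Triton. Avoid SDS, since the kinases must cling to tagged proteins to be retrieved on streptavidin. Then compare pY416 in the retrieved material with its input. If activation is local, knockdown should raise the first and barely touch the second.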